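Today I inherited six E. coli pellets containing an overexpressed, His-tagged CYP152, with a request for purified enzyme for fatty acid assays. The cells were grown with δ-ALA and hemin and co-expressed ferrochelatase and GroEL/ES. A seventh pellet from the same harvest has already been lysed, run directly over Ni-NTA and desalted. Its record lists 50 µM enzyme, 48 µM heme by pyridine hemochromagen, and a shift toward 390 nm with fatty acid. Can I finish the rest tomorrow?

The thing that could cost me another day is poor heme loading. When CYP152 expression outruns heme incorporation, about half the protein can remain empty, even in a supplemented culture. That is when it pays to incubate clarified lysate for 16 hours with 0.02 mg hemin per mg total protein before purification.

Here, though, 48 divided by 50 gives 96% occupancy, in material from this very harvest purified directly. The substrate response also supports heme being in the active site. There is almost no apoprotein to fill, and the enzyme is already above the roughly 75% that such an incubation tends to reach. I will purify straight away.

I will lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole at pH 8.0, clarify, and load the Ni-NTA column. After washing with 50 mM imidazole and eluting with 250 mM, I will desalt into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. With routine heme and protein readings on the final pool, it should be ready tomorrow evening.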